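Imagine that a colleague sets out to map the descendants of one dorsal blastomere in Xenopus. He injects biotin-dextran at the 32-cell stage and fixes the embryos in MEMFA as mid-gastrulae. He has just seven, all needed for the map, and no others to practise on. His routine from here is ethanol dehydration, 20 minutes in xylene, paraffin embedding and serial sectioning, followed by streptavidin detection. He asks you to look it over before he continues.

He should replace the 20 minutes in xylene with 12–16 hours. Brief clearing sounds like the careful choice, given xylene's name for making tissue brittle, but it may be too little for these embryos, and every ruined section could take part of the clone with it. The evidence is bench experience, which says that yolk-rich early Xenopus embryos section better after a night of clearing. Biotin-dextran remains detectable afterwards, and the sections are good enough for lineage mapping.

He should process the embryos in this order.

1. After at least an hour in MEMFA, leave them in 70% ethanol for 24 hours.
2. Dehydrate for one hour in absolute ethanol, followed by one hour in absolute isopropanol.
3. Clear for 12–16 hours in pure xylene at room temperature.
4. Infiltrate with paraffin for one hour at 65°C, embed, and section at 8–10 μm.

He can then reveal the tracer on the slides.

5. Pass them through xylene, absolute ethanol and 70% ethanol, allowing two minutes in each.
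6. Wash twice for five minutes in binding buffer, which is 100 mM Tris–HCl and 150 mM NaCl at pH 7.5.
7. Incubate overnight at room temperature with streptavidin–alkaline phosphatase at 1:5,000 in binding buffer.
8. Wash twice in binding buffer, then for five minutes in reaction buffer, which is 100 mM Tris–HCl, 100 mM NaCl and 50 mM MgCl₂ at pH 9.5.
9. Develop overnight in the dark at 4°C, using 10% BM purple in reaction buffer.
10. Stop the reaction in 100 mM Tris–HCl with 1 mM EDTA at pH 7.4.
11. Dehydrate in absolute methanol, let the slides air-dry completely, and mount in Vectashield.

With embryos to spare, he would first divide a batch between the two clearing times and score the sections blind. Since he needs all seven, he should put them all through the full schedule with overnight xylene.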